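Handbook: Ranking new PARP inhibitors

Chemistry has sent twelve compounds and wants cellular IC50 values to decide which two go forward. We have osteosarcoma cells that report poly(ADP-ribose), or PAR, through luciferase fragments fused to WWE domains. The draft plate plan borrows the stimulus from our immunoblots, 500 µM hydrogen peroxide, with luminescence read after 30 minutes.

IC50 values from that plan could be meaningless, because so much peroxide suppresses the reporter's light.

1. Titrate peroxide twofold from 3 to 200 µM. Expect signal to rise between roughly 12.5 and 50 µM, but check, since that window comes from one cell line.
2. Test compounds at a dose on the rising portion, typically 25 µM, so there is an increase to inhibit.
3. Treat matched, nonbinding R163A WWE mutant cells identically to expose luciferase effects.
4. Divide each line's treated mean by its vehicle mean. If both fall, record interference, which says nothing about potency.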